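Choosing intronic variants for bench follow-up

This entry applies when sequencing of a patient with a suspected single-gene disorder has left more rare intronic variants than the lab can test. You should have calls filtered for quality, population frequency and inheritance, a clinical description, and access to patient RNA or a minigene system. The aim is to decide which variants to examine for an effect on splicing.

Most people sort by SpliceAI and loosen the cutoff if little turns up. Keep that search for pseudoexons and other splice defects, but do not rely on it for branchpoints, where damaging changes can score as low as zero. Run these steps in parallel.

1. Begin with no SpliceAI requirement. This matters most, because later steps cannot rescue a discarded variant.

2. Annotate with BPHunter, or use combined experimental and predicted branchpoint maps covering 3–100 nucleotides upstream of acceptors. Many relevant sites are known only by prediction. Lacking maps, look for the consensus 15–40 nucleotides upstream, although this shortcut is unvalidated.

3. Select substitutions and deletions affecting the branchpoint or its −1 or −2 positions, in transcript orientation. Inspect entire deletions, since they may start outside the site. Require a BPHunter score of 3 or more out of 10, if used, to reduce harmless hits.

4. Rank by likely damage. Whole-motif deletions and branchpoint or −2 changes lead, with pyrimidine swaps at −2 slightly lower. Favor lone branchpoints, which lack a backup, then the two nearest the acceptor where there are at most three. Full or relaxed consensus matches, multiple sources and low population variation add confidence. Conservation is only a bonus, because working branchpoints may lack it.

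5. List separately all new acceptor dinucleotides between the branchpoint and natural acceptor. Even weak ones can disturb splicing, and step 3 misses them.

6. Allocate assays to both classes by segregation and phenotype fit. Re-sorting by SpliceAI would bury them again.

7. Pass published variants of both classes through the pipeline to expose errors. Their recovery probably flatters sensitivity, since known variants shaped the score.

8. Assay for exon skipping and for retention, which may span the intron. Many candidates will be negative, and a positive does not itself establish pathogenicity.

This procedure handles insertions poorly and omits distal and newly created branchpoints. Its advantage over permissive cutoffs or newer predictors has not been quantified.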